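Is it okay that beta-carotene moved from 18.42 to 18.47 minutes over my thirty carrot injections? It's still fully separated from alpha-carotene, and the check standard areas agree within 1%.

Yes, that's fine. A shift of 0.05 minutes is three seconds, or about 0.3%, which is normal over thirty injections and can come from small changes in column temperature or mobile phase composition.

With alpha-carotene still fully separated and check standard areas within 1%, you can report the results and carry on with the method as it is.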